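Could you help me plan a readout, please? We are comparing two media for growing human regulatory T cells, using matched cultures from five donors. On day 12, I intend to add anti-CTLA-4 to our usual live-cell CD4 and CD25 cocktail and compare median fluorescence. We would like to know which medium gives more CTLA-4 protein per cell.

Your fluorescence will come from antibody binding the cell exterior, whereas most CTLA-4 resides in internal vesicles. A medium that favors retention could give dimmer cells that contain more protein.

Run two portions of every culture. Stain both intact, then fix and permeabilize them, and repeat the CTLA-4 stain on one to obtain the total. Subtract matched backgrounds and calculate medium A/medium B per donor, separately for surface and total. Let total answer your question, backed by a whole-cell immunoblot. Whether your media alter retention is unknown until you compare both.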